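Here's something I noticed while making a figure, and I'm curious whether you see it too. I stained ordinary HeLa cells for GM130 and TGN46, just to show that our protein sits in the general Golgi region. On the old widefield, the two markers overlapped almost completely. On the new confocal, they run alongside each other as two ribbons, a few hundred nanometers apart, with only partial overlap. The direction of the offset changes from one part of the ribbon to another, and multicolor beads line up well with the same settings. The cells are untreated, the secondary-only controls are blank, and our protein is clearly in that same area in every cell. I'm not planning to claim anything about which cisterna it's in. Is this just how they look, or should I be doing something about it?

Yes, that's just how they look, and there's nothing to fix. GM130 sits on the cis face of the Golgi and TGN46 marks the trans-Golgi network, so the stack of cisternae lies between them. Two parallel ribbons a few hundred nanometers apart are what a good confocal should show in HeLa cells. That separation is close to the resolution limit, and the widefield's out-of-focus light would easily have blurred them together.

The changing direction of the offset fits, too. The ribbon twists and curves, so you see the markers side by side where a stack is edge-on and overlapping where you look down through it. A channel registration error would shift neighboring regions in much the same direction, and your beads have already dealt with that possibility.

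For the figure, I'd use the confocal images and keep it simple:

- Show each channel in grayscale beside a merge, with a scale bar and perhaps one enlarged inset. Green and magenta work well for the pair you most want readers to compare.
- Use a single optical section for the inset, since a maximum projection can superimpose structures at different depths. Say which you've shown in the legend.
- Label GM130 as cis-Golgi and TGN46 as trans-Golgi network, so readers expect the offset. If space is tight, either marker alone is enough for your point.
- Skip the colocalization coefficient. A protein can be squarely within the Golgi and still correlate only modestly with either marker, so the number wouldn't add much.

In the text, something like "the protein localizes to the Golgi region, marked by GM130 and TGN46" says exactly what you've shown. If a reviewer later asks whether it's on the Golgi itself or merely nearby, you can disperse the ribbon into ministacks with nocodazole, about 10 µg/ml for three hours, and see whether your protein goes with them. For the claim you're making now, you can go ahead and finish the figure.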